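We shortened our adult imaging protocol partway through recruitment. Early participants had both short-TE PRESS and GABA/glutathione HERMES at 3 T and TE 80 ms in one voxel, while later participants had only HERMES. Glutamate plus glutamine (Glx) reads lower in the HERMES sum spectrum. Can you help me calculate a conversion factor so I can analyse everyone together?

Your later participants have only long-TE Glx, which may rank them differently from PRESS. No multiplier fixes that. Although the sum uses all transients without subtraction, it can reflect linewidth and typically gives a higher between-person SD/mean than the GABA difference spectrum, whose rankings are also unreliable.

Experience varies among labs, so use your early participants to check spread, linewidth dependence and consistency intraclass correlations with PRESS. Unless consistency exceeds roughly 0.75, report difference-spectrum Glx for everyone as exploratory, adjusted for linewidth. Either way, analyse PRESS separately.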